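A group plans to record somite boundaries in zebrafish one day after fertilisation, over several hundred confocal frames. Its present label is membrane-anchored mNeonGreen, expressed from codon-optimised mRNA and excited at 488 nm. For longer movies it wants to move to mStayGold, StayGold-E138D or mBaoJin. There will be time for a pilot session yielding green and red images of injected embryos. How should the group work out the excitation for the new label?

The natural first move is to swap in a StayGold and lower the laser, expecting a brighter protein. To see why this loses signal, consider what makes up a pixel.

Below saturation, green intensity is approximately background + power × injected amount × B, where B combines how much protein the construct yields with how well each molecule shines in tissue. For these constructs, mStayGold's B is about equal to mNeonGreen's, E138D's is about half, and mBaoJin's is also lower. Nobody knows which part of B is responsible, but power depends only on the product. Each step below isolates it.

1. B includes construct design, so give the candidates and mNeonGreen the same targeting tag and codon optimisation.
2. Injected amount varies, so co-inject membrane-targeted mScarlet3 mRNA at the one-cell stage. Using 40 pg of each mRNA works. Red then tracks injection volume, though not green protein yield.
3. Fix the power term by imaging everything at identical settings. Remove the background term by subtracting each channel's laser-off value.
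4. Divide mean green by mean red, which cancels volume. Average within each embryo, then divide each candidate's average by mNeonGreen's to get relative brightness, R.
5. Equal signal requires new power = standard power ÷ R. This means unchanged power for mStayGold and double for E138D, for example 3.9 in place of 1.9 W/cm², taken as power after the objective over scanned area. For mBaoJin, treat the result as a first try and confirm the signal.
6. Compare bleaching at matched starting signal. All three fade more slowly than mNeonGreen at equal power, but that comparison flatters dim proteins.

Doubled-power E138D still outlasts mNeonGreen, although bleaching comparisons have little replication and the extra light is not established as harmless, so embryo health needs watching. The group should choose mStayGold and, with R near one, leave the power where it is.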